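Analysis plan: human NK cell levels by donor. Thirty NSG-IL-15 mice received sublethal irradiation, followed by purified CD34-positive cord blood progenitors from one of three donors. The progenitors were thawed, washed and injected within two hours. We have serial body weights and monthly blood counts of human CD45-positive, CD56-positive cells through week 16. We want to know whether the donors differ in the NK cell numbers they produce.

We will compare log counts using a mixed model with donor, time, their interaction and a random intercept per mouse, reporting weights and removals by donor.

Early, donor-dependent weight loss can bias such comparisons when irradiated IL-15 mice receive NK cells straight from feeder and cytokine expansion. Those cells may need 2–4 days without cytokines first, although results across laboratories are mixed and users should pilot this. Our grafts were uncultured progenitors, so no expansion-activated NK cells were injected. The analysis proceeds as usual, and future cohorts need no rest period.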